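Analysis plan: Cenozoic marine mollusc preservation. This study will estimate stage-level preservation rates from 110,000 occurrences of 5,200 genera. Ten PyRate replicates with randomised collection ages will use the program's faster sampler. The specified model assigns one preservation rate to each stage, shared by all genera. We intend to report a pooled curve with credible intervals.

False convergence is a concern when Gibbs sampling of a large dataset is combined with Gamma heterogeneity among lineages (-mG), as individually stable replicates can then disagree sharply about preservation. Our rates vary only among stages, so -mG is absent, and Gibbs estimates should closely match those from Metropolis-Hastings. The analysis will therefore proceed as specified. After removing burn-in and making the routine checks for effective sample sizes above 200 and consistent replicates, we will pool the posteriors. The report will note that all genera share each stage's rate.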